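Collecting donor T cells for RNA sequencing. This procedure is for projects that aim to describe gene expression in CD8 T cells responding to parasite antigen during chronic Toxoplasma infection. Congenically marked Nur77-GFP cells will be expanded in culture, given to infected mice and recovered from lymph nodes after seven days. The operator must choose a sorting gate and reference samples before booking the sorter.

Sort on complete dilution of a division dye, and validate that gate against mice infected with the parental strain.

1. Infect matched groups with antigen-expressing and parental parasites. Some donors divide without their antigen, and the parental group measures how many.
2. After 5–6 weeks, stain the cells with 10 μM CellTrace Violet for 20 minutes at 37 °C. Transfer 4 to 5 million per mouse intravenously.
3. Leave GFP out of the day-seven gate. In at least one chronic infection of this kind, it is similar in both groups while full dilution differs four- to sixfold.
4. Keep node types separate and compare each with its parental counterpart. Inguinal nodes make a false negative control in that infection, because they show about as much dilution as deep cervical nodes.
5. Name the samples "fully divided". The gate includes some antigen-independent division and does not show when or where any cell divided.
6. If dilution clearly exceeds the parental level, collect the fully diluted donors for sequencing, with parental-group donors from the same node type as the reference.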